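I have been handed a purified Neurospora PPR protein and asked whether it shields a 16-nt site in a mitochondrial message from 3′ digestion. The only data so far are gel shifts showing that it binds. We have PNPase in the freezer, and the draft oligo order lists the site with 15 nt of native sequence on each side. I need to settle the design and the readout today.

I should end the RNA 0–1 nt after the site, with a 3′ hydroxyl, and score full-length survival. The drafted tail would let PNPase engage and possibly push the protein off, so a real site could look unprotected. Even about 8 nt may be enough.

I'll keep the whole motif, with 2 nt upstream. Trace 5′-labelled RNA will sit with about 1 µg protein in 15 µL for 20 minutes on ice. Then I'll digest with 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate.

Survival is the full-length signal divided by that in a protein-only lane, which allows for contaminating nucleases. Protection may be partial, and I expect no shorter band. I therefore need survival to rise with dose, and degradation both with BSA and with a matched nonbinding RNA. If nothing survives, I'll gel-shift this exact oligo.

Mapping can wait for Dis3 and a separate tailed RNA. The tail effect rests on one protein, and other labs' results are mixed, so I'll digest the drafted version alongside.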